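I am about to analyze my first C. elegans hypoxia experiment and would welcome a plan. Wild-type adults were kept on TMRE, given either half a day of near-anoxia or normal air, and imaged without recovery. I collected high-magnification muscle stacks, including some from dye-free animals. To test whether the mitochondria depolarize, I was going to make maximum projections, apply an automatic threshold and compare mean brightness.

Your pipeline could hide depolarization or even suggest hyperpolarization. Severe hypoxia makes mitochondrial proteins aggregate in wild-type worms, and TMRE lights up those aggregates. Both projection and thresholding favor these bright puncta, so you need to separate them from the potential measurement.

1. Work on single, sharp, unsaturated slices, subtracting the background of your dye-free animals.
2. Draw an inclusive mitochondrial mask that retains weakly stained regions.
3. Identify small, round spots that outshine the adjacent mitochondrion. Calibrate detection on blinded annotations and apply it unchanged to both groups.
4. Widen the spots by roughly the optical resolution and exclude them.
5. Express each worm's median over the leftover pixels relative to air controls from the same day.
6. Present puncta per field and the share of area excluded as their own outcomes.

Treat this as a correction still to be validated. Overlays should show little removal in air controls, and FCCP should collapse what you kept. See how the group difference shifts as you vary or disable detection, and use an aggregate reporter strain to check that you are not removing polarized mitochondrial fragments.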